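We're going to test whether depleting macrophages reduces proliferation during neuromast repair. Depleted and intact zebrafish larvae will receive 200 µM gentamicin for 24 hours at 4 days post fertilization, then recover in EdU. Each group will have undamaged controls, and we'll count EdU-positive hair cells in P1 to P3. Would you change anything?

A hair cell carries EdU only if its precursor replicated DNA during labeling, so the window matters. Practical experience indicates that yours can miss the injury-driven increase despite regrowth, leaving little for depletion to reduce.

Move the EdU, at 500 µM, into the gentamicin day, wash three times, and chase for 48 hours in plain medium. Give undamaged controls EdU alone. This works, without being demonstrably better, so if possible compare both 24-hour windows, equally chased, in treated and untreated intact wild types. Then run the depletion with labeling that covers every window showing an increase.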